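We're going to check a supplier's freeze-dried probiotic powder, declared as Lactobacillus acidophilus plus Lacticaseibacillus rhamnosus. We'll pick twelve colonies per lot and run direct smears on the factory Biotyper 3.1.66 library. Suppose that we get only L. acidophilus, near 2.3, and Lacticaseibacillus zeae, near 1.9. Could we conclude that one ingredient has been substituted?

In that outcome, an expected name vanishes just as a close relative appears with a weaker score. Whenever identification depends on the nearest stored pattern, one misassignment can produce both observations. It probably happens because related organisms give similar signals and the collection lacks the exact strain.

Your missing ingredient and your apparent substitute could thus be the same colonies, and you'd be rejecting a correctly made lot.

With direct smears of probiotics on that library, L. zeae at 1.7–2.0 is most likely L. rhamnosus. Its thirteen reference spectra don't guarantee a match, and its place on the declaration adds support. Still, you need confirmation before either complaining or renaming. Test those colonies first by L. rhamnosus PCR, with primers that don't react with L. zeae or L. casei, and check positives by a separate assay. If both agree, report the declared species as present.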